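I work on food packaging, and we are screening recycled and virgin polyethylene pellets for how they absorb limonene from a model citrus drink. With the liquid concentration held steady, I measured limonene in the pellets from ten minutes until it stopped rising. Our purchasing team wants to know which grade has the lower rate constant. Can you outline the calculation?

First discard the zero-time, zero-uptake point. Then fit each grade's limonene content to q = qe − (qe − q0)exp(−kt), adjusting the final content qe, the intercept q0 and the constant k. The intercept matters because flavour compounds, like pollutants, can surge into plastic before the diffusion layer beneath its surface has developed. Forcing the curve through zero makes k account for that surge, which can leave it several times, even ten times, too large without an obviously poor fit. Each grade suffers a different error, so purchasing could end up choosing the wrong one.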